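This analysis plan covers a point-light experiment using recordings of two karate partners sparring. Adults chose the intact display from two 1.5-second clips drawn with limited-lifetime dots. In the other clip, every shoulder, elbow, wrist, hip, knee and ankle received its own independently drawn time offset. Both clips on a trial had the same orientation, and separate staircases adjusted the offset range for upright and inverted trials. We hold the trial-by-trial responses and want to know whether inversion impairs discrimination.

We will use the standard threshold comparison. That comparison can mislead when scrambling moves each limb as a unit, because thresholds then come out about equal in both orientations even in observers who perceive biological motion. Preserved limbs probably keep the scrambled figure looking human. Here each joint had its own offset, so timing within the limbs was already disrupted and that concern does not apply. The stimuli need no rebuilding.

For each observer and orientation, we will fit proportion correct against scrambling strength, with chance fixed at 50 percent, and read off the 75 percent point. We will inspect each fit and confirm that the tested strengths bracket the threshold. We will then divide the inverted threshold by the upright threshold, average the log ratios across observers, and report the geometric mean with its 95 percent confidence interval.

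An interval wholly above one will be read as an inversion cost, consistent with biological motion processing. Otherwise we will report that no cost was established and state how large a cost remains compatible with the data.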